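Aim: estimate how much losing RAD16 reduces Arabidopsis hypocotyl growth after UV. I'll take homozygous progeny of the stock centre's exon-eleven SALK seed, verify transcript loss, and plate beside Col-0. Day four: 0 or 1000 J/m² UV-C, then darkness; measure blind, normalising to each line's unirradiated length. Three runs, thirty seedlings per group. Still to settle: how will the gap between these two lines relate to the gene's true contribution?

A SALK line can differ from Col-0 at more than the named gene. Extra insertions and rearrangements are common, and confirming transcript loss does not exclude them. To distort this comparison, however, a second lesion must persist in the chosen progeny and alter the response to UV, since a proportional effect on ordinary elongation divides out. Few of the plant's roughly 27,000 genes would do that appreciably, so a handful of random lesions is unlikely to rival the loss of an excision repair factor.

The next question is whether normalisation really cancels differences in seed age and germination. Final length includes growth made before day four, which UV cannot reduce. A line that germinates later may have more growth still at risk and so look more sensitive. This would need a noticeable difference in stage at irradiation, which is unlikely with stratified seed from parents grown together. Photographing the plates on day four checks it and allows subsequent elongation to be measured directly.

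An insertion in exon eleven could also leave a partly functional protein, understating the effect. With an exonic disruption and transcript loss verified across and beyond the insertion, substantial activity is unlikely.

The normalised gap should therefore approximate RAD16's true contribution, with no reason to expect substantial inflation or shrinkage. The mutant will probably retain less growth than Col-0. The estimate applies to this dose, with darkness preventing photoreactivation and other repair genes intact. A second allele or complementation would strengthen the attribution, but the plan can proceed as written.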